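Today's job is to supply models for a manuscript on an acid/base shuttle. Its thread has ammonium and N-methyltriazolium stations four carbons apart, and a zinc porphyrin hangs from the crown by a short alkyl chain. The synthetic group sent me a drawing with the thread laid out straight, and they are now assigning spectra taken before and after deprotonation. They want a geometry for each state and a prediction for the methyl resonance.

I first need to ask what the porphyrin can reach. Even short chains can turn, and simply optimizing the drawing would probably leave me in an extended minimum. The dication likely folds tightly, with the porphyrin shielding the empty triazolium. Shuttling would disrupt that contact, so I predict that deprotonation moves N–CH₃ downfield by roughly 0.6 ppm, opposite to a porphyrin-free shuttle.

I will run repeated CREST searches with GFN-xTB on both states, keeping closed, half-open and open structures, sorted by solvent-accessible surface area and contacts at zinc. Then I will rank them by G = E(gas, DFT) + G(thermal) + ΔG(solvation), since the last two terms can change the order. Normalized exp(−ΔG/RT) weights will give populations, and I will see whether the populated structures explain the measured methyl shift.

Ring position must come separately from the triazolium C–H and the methylenes at both stations. Implicit-solvent models cannot prove a fold, so I will call it likely and request spectra of a porphyrin-free analogue.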